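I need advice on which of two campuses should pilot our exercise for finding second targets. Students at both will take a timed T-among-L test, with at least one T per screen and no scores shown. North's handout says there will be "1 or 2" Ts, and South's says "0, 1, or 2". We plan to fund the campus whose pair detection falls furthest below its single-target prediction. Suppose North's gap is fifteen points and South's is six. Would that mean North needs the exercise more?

That result would not justify choosing North. In this kind of test, students assured of a target keep looking longer when they have nothing, and find more lone Ts. They find both members of a pair about as often as students told that zero is possible. Their gap can consequently be around three times as large with no loss on pairs.

Before allocating the money, do the following.

1. Obtain each campus's hit rates for easy Ts alone, hard Ts alone and complete pairs.
2. Rebuild the gap by multiplying the first two and subtracting the third.
3. See which part differs. If both campuses completed 55% of pairs, predictions of 70% and 61% would produce your supposed gaps entirely through North's better performance on singles.

The handouts would be the likely explanation, although separating them from campus differences would require assigning them at random.

Since testing is still ahead, issue a single handout that matches the expectations your exercise is meant for, and include it in your report. Make the funding decision from that common test, with single-target and pair accuracy in front of you.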